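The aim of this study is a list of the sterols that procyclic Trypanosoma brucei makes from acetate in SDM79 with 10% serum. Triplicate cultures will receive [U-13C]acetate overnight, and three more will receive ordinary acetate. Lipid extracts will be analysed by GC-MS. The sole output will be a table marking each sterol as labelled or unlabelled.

Listing every sterol peak as a product would wrongly include cholesterol imported from serum, so assignments will rest on enrichment over the controls. This assay does mislead when applied to fatty acids in these cells, which appear unlabelled despite incorporating 14C-acetate. Our table covers only sterol identity, for which 13C GC-MS works: endogenous sterols acquire label, while imported cholesterol should remain at background. No radioactive measurement is needed. We will identify each sterol by retention time and spectrum, and list those clearly enriched as made from acetate.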